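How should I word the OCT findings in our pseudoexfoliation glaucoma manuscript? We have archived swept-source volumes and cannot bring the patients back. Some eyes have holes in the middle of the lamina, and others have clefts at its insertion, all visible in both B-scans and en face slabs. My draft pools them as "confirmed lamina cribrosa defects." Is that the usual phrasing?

A conventional OCT image is formed from only the part of the returning light that shares the reference beam's polarization. Next to birefringent sclera, that part can dwindle, leaving a false cleft in both of your views. So "confirmed" overstates the insertion findings.

Ask whether your scanner had polarization-diversity detection, since swept-source models need not. If your images already sum the two channel intensities, |E1|² + |E2|², this concern doesn't apply. If balanced complex channels were saved, find each cleft in |E1 + E2|² and see whether it survives on the same slice of the intensity sum. Discard those that fill, and retain unshadowed ones that persist.

Otherwise, give the model and write, "Marginal clefts were suggestive of focal defects, although birefringence artifact could not be ruled out." List the central holes separately, as the artifact has not been shown to imitate them. Then repeat your analysis with progressively more clefts treated as normal, and say when the conclusion changes. Most are likely genuine, but too little is known to justify subtracting a set percentage.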